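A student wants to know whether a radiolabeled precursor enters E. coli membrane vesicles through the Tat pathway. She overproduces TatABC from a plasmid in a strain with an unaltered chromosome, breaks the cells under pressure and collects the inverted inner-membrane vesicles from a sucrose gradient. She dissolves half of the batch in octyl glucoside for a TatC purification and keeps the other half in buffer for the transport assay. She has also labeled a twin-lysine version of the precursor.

**1. Most people would begin by simply mixing the vesicles with precursor and ATP. Is that appropriate here?**

Yes, it is. That approach fails when Tat proteoliposomes are built from a detergent extract or from purified proteins, because too little of the glycolipid MPIase ends up in the new membrane. Those preparations must be fused with liposomes carrying MPIase and diacylglycerol. Here, octyl glucoside touched only the half set aside for purification. The assay half retains its native membrane, and the biosynthetic gene cdsA is regulated normally, so no supplement is called for.

**2. How should she run and quantify the assay?**

She should first reserve a known fraction of the precursor as an input standard. She then incubates precursor and vesicles for 45 minutes at 37°C with 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system. The vesicles' own ATPase generates the proton motive force. Next, she removes external protein with 0.5 mg/mL proteinase K for 20 minutes at 25°C, precipitates with trichloroacetic acid, separates the samples on a gel and measures the radioactive bands.

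The transported fraction is the protected signal divided by the total input. If the standard represents one tenth of the precursor in a reaction and the whole reaction is loaded, the denominator is ten times the standard's signal. Both mature and precursor-sized protected bands count, since a protein can cross without being cleaved.

**3. What would show that the protection reflects Tat transport?**

Protection should collapse with the twin-lysine precursor, which tests signal recognition, and with a protonophore, which tests energy dependence. It should also vanish when detergent is present during digestion, showing that the membrane was the shield. Vesicles from a strain lacking TatABC test the need for the translocase itself. Pelleting with the vesicles would prove little, because even the twin-lysine protein can bind membranes. If these controls behave, she can report Tat transport in the ordinary way.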